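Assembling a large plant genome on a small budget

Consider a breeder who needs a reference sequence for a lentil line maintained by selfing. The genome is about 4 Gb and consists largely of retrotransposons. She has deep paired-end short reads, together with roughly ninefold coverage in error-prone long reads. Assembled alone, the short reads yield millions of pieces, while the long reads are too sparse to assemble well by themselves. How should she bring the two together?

DBG2OLC suits such data. It rewrites each long read as an ordered list of the short-read contigs it matches, then overlaps those lists. Contigs therefore serve as landmarks, and a landmark is useful only if it marks one place.

The natural instinct is to hand over every contig so that nothing is lost. Yet a retrotransposon collapsed into one very deep contig marks thousands of places. A very shallow contig often reflects sequencing error, and a tiny one is hard to recognise in a noisy read. Removing all three kinds can lengthen the assembly as well as improve its contiguity, since the omitted sequence can return through the long reads.

Begin with unscaffolded contigs, for instance from SparseAssembler, and draw a scatter plot of depth against length. The longest contigs gather around the single-copy depth. This usually lies below nominal coverage, because trimming removes data and assemblers often count k-mers. With trimmed coverage C and read length L, k-mer depth is near C × (L − k + 1)/L.

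Now comes the decisive step. Keep only contigs that exceed about 300 bp and lie within the band, initially from half to one and a half times its centre. A centre of 36 would suggest limits of 18 and 54. Be prepared to lose the great majority of contigs and perhaps two fifths of their bases. In heterozygous material, try a lower floor too, as half-depth contigs may be real.

Assemble the survivors with long reads of 1 kb or more, starting from `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Sparse coverage is no reason to switch off chimera removal. No typical gain has been established, so repeat the run with all contigs and compare both N50 and total length. When tuning, recompute the compressed reads with `LD 0` for each new contig set. Carry the same set into consensus, and polish with short reads.

Finally, a larger assembly need not be more accurate. Examine BUSCO recovery, and confirm that remapped short reads pair properly, with single peaks in depth and insert size. Much repetitive sequence will still be missing.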